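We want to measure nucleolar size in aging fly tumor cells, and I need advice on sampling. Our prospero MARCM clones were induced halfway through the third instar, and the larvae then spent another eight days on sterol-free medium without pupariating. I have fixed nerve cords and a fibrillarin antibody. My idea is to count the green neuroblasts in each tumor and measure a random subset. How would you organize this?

Add a Miranda stain and draw your sample from that channel. At this age, many late-induced mutant neuroblasts are quiescent-like and no longer show GFP, although Miranda persists. Choosing green cells would undercount each tumor and could favor its more active members, skewing nucleolar size.

Number every cell in each contiguous cluster of extra Miranda-positive neuroblasts. Omit the lone normal ones, located using controls of equal age and diet. Sample randomly from the full list, then record GFP status. Whether green and dark cells have different nucleoli is uncertain, so compare them directly.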